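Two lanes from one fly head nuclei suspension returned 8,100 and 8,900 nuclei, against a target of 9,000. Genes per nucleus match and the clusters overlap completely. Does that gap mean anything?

No, that is ordinary lane-to-lane variation. The lanes differ by about 9%, and they reached 90% and 99% of your target, which is a very good result. Small differences in pipetting, settling between loads, capture efficiency and where the software draws the cell-calling threshold easily produce a gap that size. Matching genes per nucleus and overlapping clusters tell you that both lanes sampled the same population equally well.

Merge them and carry on, without batch correction or downsampling to equal numbers. Keep a lane label and run doublet detection on each lane separately, since doublets form within a lane. Expect roughly 6 to 7% on a standard 10x v3.1 chip, or about half that with GEM-X. Because both came from one suspension, they are technical replicates, so sum their counts as one biological sample for any pseudobulk comparison.

Next time, use the same loading concentration and gently mix the suspension just before drawing each aliquot.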